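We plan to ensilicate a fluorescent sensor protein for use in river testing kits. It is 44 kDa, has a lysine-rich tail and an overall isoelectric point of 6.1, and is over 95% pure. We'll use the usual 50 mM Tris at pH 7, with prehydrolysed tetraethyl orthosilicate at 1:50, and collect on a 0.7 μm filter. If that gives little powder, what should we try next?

Start with the setting you inherited from work on other material. Any fixed choice sits close to what some subjects need and far from what others do, and the distant ones look worse than they are. Analysts of the brain's grid cells meet this when selecting time points: high-activity moments favour real recordings, but random moments favour simple simulations. The winner depends on the rule.

For you that rule is the buffer. Tris serves proteins with isoelectric points near 9. At 6.1, particles may stay small enough to pass through the filter, probably because the protein attracts anionic silica poorly, and I wouldn't trust the basic tail to fix that. You could lose the sensor in the filtrate and think it unsuitable.

Try 50 mM glycine at pH 7.4 next, with all Tris removed. It can take capture from almost nothing to almost complete, though that rests on very few proteins. It hardly buffers, so follow the pH. Resist adding magnesium to Tris, because you may see more precipitate with most protein still uncaptured. Calcium chloride at 20 mM is the better reserve. Run glycine, Tris and Tris with calcium side by side, using 1 mL at 1 mg/mL, plus protein-free blanks. After an hour, centrifuge at 14,500 × g, wash with water, and take forward the one with least sensor in the combined liquids.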